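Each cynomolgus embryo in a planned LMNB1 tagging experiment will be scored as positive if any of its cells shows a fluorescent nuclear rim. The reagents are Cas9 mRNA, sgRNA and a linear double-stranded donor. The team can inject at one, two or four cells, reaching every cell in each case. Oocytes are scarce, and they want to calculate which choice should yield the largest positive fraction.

Suppose each of n injected cells integrates the donor independently with probability p. All fail with probability (1 − p)^n, so the positive fraction is F = 1 − (1 − p)^n.

With constant p, waiting would always win. However, p depends on stage. If the zygote probability is z, later injection wins only when p > 1 − (1 − z)^(1/n). For an illustrative z of 0.5, p must exceed about 0.29 at two cells or 0.16 at four.

Mouse 2-cell embryos clear their threshold. Cynomolgus embryos apparently do not: F is much lower at two cells and lowest at four, despite approaching genome activation. Therefore, inject zygotes once both pronuclei appear.

With n = 1, further gains must come from p. Microhomology-mediated end joining consumes breaks that could use the donor, so suppress it transiently with 100 ng/µl CasRx mRNA plus three or four POLQ guides, each at 50 ng/µl.

Evidence for the ranking is sparse and its cause is unknown. To check it at LMNB1, divide collections between stages and compare positive blastocysts per injected embryo.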